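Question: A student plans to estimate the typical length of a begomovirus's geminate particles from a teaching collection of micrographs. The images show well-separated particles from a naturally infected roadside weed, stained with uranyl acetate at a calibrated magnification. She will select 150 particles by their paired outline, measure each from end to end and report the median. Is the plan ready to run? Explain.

Model answer: Selection by outline misleads when a sample holds appreciable numbers of something else with a similar form. Pollen viability is overestimated, for example, in genotypes whose stained blobs, probably escaped cytoplasm, are counted as living grains.

For geminiviruses, the corresponding object is the double, two adjacent isometric shells. Doubles arise when coat protein is expressed separately with full-length DNA, and can be abundant and band normally even when the protein cannot form the geminate interface. In such preparations, only a straight, full-width junction identifies a geminate.

These images, however, come from a natural infection, which gives almost entirely geminates. A paired outline is therefore a sound guide, and a rare exception would scarcely move a median. The plan is ready, and she should select and measure her 150 pairs as proposed.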